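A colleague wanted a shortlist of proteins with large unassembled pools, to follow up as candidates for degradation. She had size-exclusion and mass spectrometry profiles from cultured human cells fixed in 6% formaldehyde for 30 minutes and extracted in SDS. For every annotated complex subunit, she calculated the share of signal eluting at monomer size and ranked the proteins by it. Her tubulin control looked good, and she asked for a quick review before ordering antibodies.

The ranking needs another control first. SDS releases any subunit that is not covalently attached, so her score combines truly free protein with assembled protein that escaped crosslinking. Tubulin vouches only for the cytosol. Even at this dose, expect small mitoribosomal subunit proteins and most of Complex I to run as monomers and rank misleadingly high.

She should choose known complexes from each compartment and divide each subunit's apparent peak mass by its monomer mass, using a calibration run in SDS. Ratios near one throughout a complex suggest dissociation. The mitochondrial matrix needs its own reference, because an inner-membrane complex such as MICOS can survive while matrix-facing ones fall apart.

Next, she should separate an unfixed, native extract. Any complex that is intact there but monomeric in SDS was probably insufficiently crosslinked, and its unassembled pool should be scored from the native profiles.

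Evidence for a matrix-wide problem is thin, so she should check other matrix complexes individually in the same way. The antibody order should wait for the revised ranking.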